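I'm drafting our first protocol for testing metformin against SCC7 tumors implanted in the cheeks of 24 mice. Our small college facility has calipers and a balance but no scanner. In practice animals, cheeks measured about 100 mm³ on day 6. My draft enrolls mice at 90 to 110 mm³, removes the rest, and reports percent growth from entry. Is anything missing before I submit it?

Remove both the size window and percent growth. A cheek with hardly any tumor can measure 100 mm³, because calipers take in the surrounding muscle. Your window could therefore admit failed implants and reject good ones. The padded baseline would also flatten growth: a hypothetical 25 mm³ tumor recorded as 100 has its fold-change cut to a quarter by that error alone. A second reader cannot fix this.

Imaging would give better baselines, but with your equipment, write the protocol this way.

1. Name a day after implantation, such as day 6, and randomize all 24 mice then, whatever they measure.
2. Choose one primary outcome, either absolute volume on a specified later day or time to a large threshold within your humane limits.
3. Give the measurer coded animals and a blank sheet at every session.
4. Base no exclusions or ratios on early readings.

Calipers tend to underread large cheek tumors, so expect group differences to look muted. This design is logical but has not been validated. Measuring uninjected cheeks blind will show which readings are indistinguishable from no tumor.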